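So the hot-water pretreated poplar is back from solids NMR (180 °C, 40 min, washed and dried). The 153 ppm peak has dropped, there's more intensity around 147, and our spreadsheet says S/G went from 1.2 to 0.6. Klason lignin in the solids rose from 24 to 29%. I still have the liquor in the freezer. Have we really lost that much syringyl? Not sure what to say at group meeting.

Probably not. Most of that change is likely to be cleavage of β-O-4 ethers, which is expected at 180 °C. The 153 ppm peak comes from C3 and C5 of etherified syringyl units. Once those units become free phenols, the signal moves to about 147 ppm, on top of guaiacyl. A spreadsheet that assigns 153 to S and 147 to G then counts them as guaiacyl. Moving only about 30% of the S signal would turn 1.2 into 0.6 with no syringyl lost.

Some real loss is plausible, since syringyl-rich fragments can dissolve. The Klason increase mostly reflects hemicellulose removal, possibly with some pseudo-lignin.

I'd check these in order:

- Work out the lignin balance from your solids yield. An 83% yield would mean full apparent retention, and 75% would mean about 91%. Halving S/G purely by removing S requires losing about 27% of the lignin, which implies a yield near 60%.

- Measure S/G independently on the raw and treated wood. Gel-state HSQC is my choice, with the condensed S signals included. Pyrolysis GC-MS is a quicker alternative. Thioacidolysis is less suitable because it depends on the ethers you have been cleaving.

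- Examine the liquor if the balance shows a substantial loss. Thaw and mix it, keeping any precipitate, then freeze-dry a portion for HSQC. UV absorbance at 280 nm would mislead because furfural and HMF also absorb there.

At group meeting, show the overlaid spectra and relabel the spreadsheet column as the 153/147 ratio. You could say: "Pretreatment halved this ratio, consistent with substantial ether cleavage. Phenolic syringyl overlaps guaiacyl here, so we're checking for actual syringyl loss by mass balance and HSQC."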